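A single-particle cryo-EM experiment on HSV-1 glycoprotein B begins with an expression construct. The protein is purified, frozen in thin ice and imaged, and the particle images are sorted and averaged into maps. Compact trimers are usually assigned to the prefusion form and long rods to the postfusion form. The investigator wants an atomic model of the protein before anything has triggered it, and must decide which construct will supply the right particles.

The choice follows from how molecules distribute themselves among shapes.

1. A grid samples three states. Closed gB has straight, bundled central helices. Primed gB has helices that splay and kink near residue 511, with domain II shifted downward. Postfusion gB has straight helices again. Both of the first two look compact.

2. A mutation favors whichever accessible state it costs least. Proline is costly within a straight helix and more easily tolerated at a bend. This is why it helps in fusogens whose hinges are already bent before fusion.

3. In gB, that bend belongs to the middle state. H516P or N511P probably penalizes both ends of the pathway, and the protein collects in the primed form. Losing the rods therefore cannot establish that the trimer is closed.

4. Closure already has natural supports. The membrane-proximal region holds the fusion loops, and a tethering helix around residues 90–105 joins neighboring protomers. To preserve both, express wild-type residues 31–904 with a signal peptide and N-terminal affinity tag in human suspension cells, then extract in DDM/CHS at pH 8. About 80% of particles should be closed.

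5. Any added restraint must fit the closed geometry and conflict with opening. Residues 392 and 527 are neighbors that separate on priming, so S392C/A527C, without proline, gives a uniformly closed population. Residue 532 lies along the loop's direction of travel, so Q532C cannot substitute. Because cross-linking distorts the 392 loop, wild type remains preferable for native detail.

6. Averaging can hide mixtures, so subclassify compact particles in 3D, distinguishing sealed apices from cracked ones with kinked helix tips. Calculate the closed fraction as closed / (closed + primed + postfusion), and compare every mutant's structure with wild type, ideally virion-derived.

Aggregated postfusion trimers can escape that denominator. The expected fraction also rests on limited work in detergent, so measure it for your preparation.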